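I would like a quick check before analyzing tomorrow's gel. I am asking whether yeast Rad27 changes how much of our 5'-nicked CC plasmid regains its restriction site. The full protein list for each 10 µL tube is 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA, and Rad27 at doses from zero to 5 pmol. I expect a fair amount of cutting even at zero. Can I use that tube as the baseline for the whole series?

Yes, use the zero-Rad27 tube as your baseline and subtract its cut fraction from each of the others. A polymerase-only baseline misleads when the test reactions also contain Msh2-Msh6, which interacts with PCNA and, in slight molar excess over it, nearly abolishes strand displacement product. None of your tubes contains Msh2-Msh6, and Rad27 is the only variable, so the difference measures its net effect. Include the slower, flap-bearing fragment when totaling cut DNA, and describe the result as a change in site restoration, since these reactions do not test mismatch recognition.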